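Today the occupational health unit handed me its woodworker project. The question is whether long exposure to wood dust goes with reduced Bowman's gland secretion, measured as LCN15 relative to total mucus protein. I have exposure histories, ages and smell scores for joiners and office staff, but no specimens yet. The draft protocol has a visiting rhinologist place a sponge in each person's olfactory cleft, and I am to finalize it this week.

I must replace the cleft sponge with a small head-down lavage. Even an expert's sponge probably soaks up chiefly respiratory mucus, because the olfactory patches lie so deep. It could come back loaded with protein yet carry only about a tenth as much LCN15 per microgram, and I might mistake poor sampling for poor secretion.

So I need a mat. Workers will kneel, foreheads down on the floor, for one minute after receiving 1 mL of saline at 37°C in one nostril. Once they get up, I'll catch what drains, freeze it immediately in liquid nitrogen, and bank it at −80°C.

I'll compare LCN15-to-protein ratios between groups, adjusting for age because older people tend to run lower. Dividing each ratio by that from a ten-minute nostril sponge will give enrichment over respiratory mucus. I'll log posture too, as my first suspect when enrichment is weak.

Support for this is modest and comes from healthy noses. I should first confirm it in a few joiners, with lavage on one side and a cleft sponge on the other.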